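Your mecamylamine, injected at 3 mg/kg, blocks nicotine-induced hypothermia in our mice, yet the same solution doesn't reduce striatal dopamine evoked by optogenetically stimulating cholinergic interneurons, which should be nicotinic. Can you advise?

My best bet is incomplete block at the striatal terminals when you record. The hypothermia result shows that the solution is active, but even 10 mg/kg systemically can spare nicotinic dopamine release evoked by optogenetic stimulation of cortical inputs. The same may apply to direct interneuron stimulation, perhaps because a large, synchronized acetylcholine pulse needs only some receptors available.

I would work through it in this order:

1. Block the receptors locally. Through an optofluid cannula at the recording site, start with 2 µg/µL mecamylamine at 0.06 µL/min for about 10 minutes, and compare with baseline and with saline on another day. Look for a substantial drop, though some signal may remain. Concentrated mecamylamine can also block NMDA receptors, so confirm with DHβE. Alternatively, use slices, where 1 µM DHβE or 10 µM mecamylamine should nearly abolish this β2-dependent release. Success points to insufficient systemic block. This is more informative than raising the dose, which adds ganglionic blockade and sedation.

2. Confirm that the signal is dopamine. Stimulation light can leak into the detector, blue light can photoactivate some red sensors, and illuminated carbon fibers produce artifacts. Be suspicious of a response that starts instantly and scales linearly with power. An opsin-negative animal should show nothing, and a real sensor response should disappear with the matching antagonist, such as SCH 23390 for dLight1 or eticlopride for D2-based GRAB sensors.

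3. If your mice lack infusion access, weaken the stimulus and check the timing, though a negative result still won't exclude nicotinic dependence. Run a light power series with single pulses of about 2 to 5 ms, at least 30 to 60 seconds apart, and choose a half-maximal setting. Compare baseline with 15 to 45 minutes after injection, with saline on another day. Keep delivering test pulses throughout, because mecamylamine is an open-channel blocker and inhibition can build with use.

4. If real dopamine release is unchanged by local block, check where the opsin is expressed. Stain for ChAT and TH and inspect the midbrain, since leaky or retrograde expression in dopamine neurons would bypass nicotinic receptors. Lowering the titer or changing serotype is the usual fix.

If you have a slice rig, start with the bath test, which can establish nicotinic dependence in an afternoon.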